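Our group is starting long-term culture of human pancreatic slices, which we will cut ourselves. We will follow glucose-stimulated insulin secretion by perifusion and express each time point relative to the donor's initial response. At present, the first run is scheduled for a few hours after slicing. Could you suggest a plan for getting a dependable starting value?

Shift that first run to the following day. Slicing briefly depresses glucose responsiveness, and standard washout appears insufficient to bring it back, so your schedule would undersell the donor and overstate later performance.

Hold the slices for around 24 hours in well-oxygenated culture, using gas-permeable dishes at 30 °C with protease inhibitors. Then preincubate, flush and perifuse normally. Express insulin as a multiple of mean basal release and compare curve areas within donors.

This timing is provisional, so check it by testing neighboring slices on both days.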